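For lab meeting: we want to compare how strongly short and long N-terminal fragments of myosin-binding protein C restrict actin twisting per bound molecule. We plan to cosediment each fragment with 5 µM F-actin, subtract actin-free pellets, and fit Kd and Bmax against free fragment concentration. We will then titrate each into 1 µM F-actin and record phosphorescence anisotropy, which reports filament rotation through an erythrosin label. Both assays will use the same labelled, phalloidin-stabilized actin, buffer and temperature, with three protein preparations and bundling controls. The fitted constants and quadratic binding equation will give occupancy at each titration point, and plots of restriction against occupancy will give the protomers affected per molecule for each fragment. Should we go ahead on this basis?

Your comparison divides restriction by the number of molecules bound, so any error in occupancy goes straight into the answer. Differences in label, phalloidin, buffer or temperature cannot explain such an error, because those are matched. Actin-free pellets cover fragment sedimentation, and you have controls for bundling.

What remains is carrying constants from 5 µM actin to 1 µM. The quadratic equation corrects for ligand depletion, but it describes identical, independent sites with fixed stoichiometry. Actin is a lattice of overlapping sites, and I know that N-terminal myosin-binding protein C contains several actin-binding regions. A long fragment may span several protomers when the filament is sparsely covered, then hold on through fewer contacts as it becomes crowded. A short fragment has less scope to do this.

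Would that matter if the binding curve looked hyperbolic? I think it could. Bmax would largely reflect crowded packing, and Kd would blend tight and weak modes. At true equilibrium, binding density at a given free concentration should not depend on total actin, but a compromise fit need not predict that density correctly throughout the curve. If each molecule restricts several protomers, anisotropy changes mostly at low coverage, where free fragment is hardest to measure at 5 µM actin and the fit may be least faithful.

Underestimating the long fragment's binding there would make each molecule appear to restrict more protomers, creating exactly the difference you hope to test. Three preparations would reproduce that bias. I cannot say how large it is, but I am fairly sure the risk warrants changing the plan, especially since the quantity can be measured directly.

So go ahead, but do the cosedimentation at 1 µM actin and at the same total fragment concentrations as the anisotropy titration, ideally by splitting each mixture. Quantify the smaller pellets against standards of each fragment, and concentrate the points where anisotropy is rising. Then plot restriction against measured molecules bound per protomer and compare the initial slopes, each relative to its plateau when estimating protomers affected. Keep Kd and Bmax as descriptive values only.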